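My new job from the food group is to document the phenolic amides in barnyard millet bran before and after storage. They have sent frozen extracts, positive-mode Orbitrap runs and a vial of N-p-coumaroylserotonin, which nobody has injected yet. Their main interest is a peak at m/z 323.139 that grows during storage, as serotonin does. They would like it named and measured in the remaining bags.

It would be quick to calibrate with the vial, but first I need evidence that the bran contains the same molecule. C19H18N2O3 allows an oxygen on either side of the amide bond. Beer from Fusarium culmorum-infected malt is my reminder: there, the feature can follow serotonin and broadly resemble this standard, yet fragment to 131.050 instead of 147.044. That knowledge has a narrow base, and millet could go either way.

I'll therefore begin with the acyl ion in the bran spectrum. Finding 147.044 would mean coumaroyl and a neutral partner of 176.095, right for serotonin. Finding 131.049 would mean cinnamoyl and a partner of 192.090, with the oxygen on the amine. I'll also look for 163.039, which would suggest caffeoyl with tryptamine.

Next I'll inject the extract, the standard and a mixture. One enlarged peak with matching fragments would justify using the vial for calibration. Two peaks with different acyl ions would rule that identity out.

If it is cinnamoyl, I'll follow 323.1 → 131.05, tune on bran extract and send them relative responses for a putative oxygenated cinnamoyl-serotonin derivative.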